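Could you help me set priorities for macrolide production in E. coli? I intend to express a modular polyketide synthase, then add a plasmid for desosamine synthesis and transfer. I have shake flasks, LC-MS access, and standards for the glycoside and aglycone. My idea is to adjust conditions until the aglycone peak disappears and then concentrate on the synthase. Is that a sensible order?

Find out what the cells can make without the sugar pathway before you choose. The aglycone peak can vanish while total output falls to about a thirtieth, so its disappearance is a poor stopping rule.

Run your synthase strain with the sugar plasmid and with empty vector, keeping selection the same. Use both standards to calculate moles of glycoside plus aglycone per litre, and verify recovery and culture density.

Where both cultures are barely productive, or the ring is wrong even in the control, mend the synthase. Where both produce well and about equally, follow your original order.

Where the sugar plasmid costs you most of your output, go first to the host pathways that consume the same TDP-sugar precursor. For narbomycin in K207-3 flask cultures, disabling rmlC, wecD, wecE, vioA and vioB gives over ten times the titre, even when no aglycone was left to convert. Your synthase or lineage may respond differently, so grow the knockout beside its parent and keep it if you get more glycoside per litre.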